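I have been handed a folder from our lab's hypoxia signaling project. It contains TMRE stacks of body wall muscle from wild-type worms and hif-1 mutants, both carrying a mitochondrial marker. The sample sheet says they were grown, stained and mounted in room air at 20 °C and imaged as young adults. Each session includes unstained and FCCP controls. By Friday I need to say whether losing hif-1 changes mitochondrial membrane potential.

The brightness in these images comes from a positively charged dye collecting in polarized mitochondria. After severe hypoxia there is a second source, because protein aggregates form in mitochondria and take up TMRE as puncta. In that setting I would mask the puncta and count them separately, since they could cover up depolarization.

Does that apply to my folder? The gene is named for hypoxia, but these animals spent their whole lives in room air. There was no oxygen deprivation to induce aggregates, and such puncta are rare in normoxia. This is an ordinary genotype comparison, and I have no reason to cut spots out of it.

I will subtract the unstained background, draw masks from the marker channel and glance over the overlays as I always do. Then I will measure TMRE across the full mask in unsaturated, focused slices. Each worm gets one value, expressed relative to that session's wild type. Provided FCCP collapses the signal, I can compare the genotypes directly and report the difference with its confidence interval.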